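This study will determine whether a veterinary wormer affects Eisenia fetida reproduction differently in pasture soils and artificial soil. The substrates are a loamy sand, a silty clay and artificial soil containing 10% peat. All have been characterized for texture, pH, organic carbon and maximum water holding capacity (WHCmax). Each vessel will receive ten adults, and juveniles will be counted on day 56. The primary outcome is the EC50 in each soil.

The silty clay holds much of its water in fine pores. At 60% of WHCmax, such soil can approach −1,600 hPa, which can itself suppress breeding. The customary 40–60%, although suitable for artificial soil, would therefore confound soil type with drought. Soils will instead share one matric potential.

Triplicate samples, packed as in the vessels, will be saturated and equilibrated from pF 0 to at least 2.5, where pF = log10(suction in hPa). Van Genuchten curves will be fitted by least squares. The target will be the artificial soil's pF at 55% of WHCmax, expected near 1.6 (−40 hPa).

Each soil's volumetric content at that target will be multiplied by water density/dry bulk density to give its gravimetric setting. Settings around 65–80% of WHCmax will be accepted and reported. Worm-free vessels checked after two days must be within 10% of their setting.

Because this target is not a proven optimum, control reproduction will be compared before EC50s. Remaining toxicity differences will be interpreted alongside organic carbon and pH.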